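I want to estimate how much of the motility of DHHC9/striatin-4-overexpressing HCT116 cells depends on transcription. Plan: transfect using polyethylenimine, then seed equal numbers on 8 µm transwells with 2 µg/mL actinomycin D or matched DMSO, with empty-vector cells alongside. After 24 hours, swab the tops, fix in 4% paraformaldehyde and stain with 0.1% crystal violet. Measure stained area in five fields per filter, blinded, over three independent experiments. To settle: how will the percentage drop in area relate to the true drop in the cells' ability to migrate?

Let's write down what the stain measures: cells that crossed, multiplied by their survival and division, multiplied by the area each covers. For the percentage drop to report migration, everything except crossing must match between actinomycin D and DMSO.

First we have cell number. HCT116 cells double in roughly a day, so controls can multiply on both sides of the filter. Actinomycin D at 2 µg/mL stops that growth, and over 24 hours it is likely to cause substantial apoptosis in this p53-competent line. Suppose motility were untouched. If controls expanded roughly 1.5- to 2-fold, arrest alone would give a 33–50% drop, before counting deaths. That rivals the effect we want to measure.

Then we have footprint. Stressed cells round up and shrink, so each migrant probably contributes less area, which pushes the same way.

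Would empty-vector cells cancel this? Only if both groups lost the same proportion to arrest, death and shrinkage. Overexpression could change each of those, and the drug also stops transcription of our plasmids. Even perfect matching would rescue only the comparison between groups, leaving each percentage drop inflated.

So we should expect the drop in area to overstate the true loss of migratory ability, probably substantially, and a large drop could appear with little real loss. We should shorten exposure to roughly 6–8 hours if enough cells cross, use the lowest dose that suppresses EU incorporation, count migrated nuclei, and normalise to viable cells in parallel treated wells. Tracking individual living cells before apoptosis begins would measure motility more directly.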